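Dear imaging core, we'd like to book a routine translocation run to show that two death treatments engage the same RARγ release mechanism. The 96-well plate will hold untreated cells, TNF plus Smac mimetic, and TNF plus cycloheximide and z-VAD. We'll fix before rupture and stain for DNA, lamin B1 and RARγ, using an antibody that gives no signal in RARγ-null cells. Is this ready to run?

Thanks for the details. Our usual query is antibody specificity, which your null cells answer. What holds us back is that only one of the things you're staining is free to move. In dying cells, selective and general release can look alike, and anchored structures can stay nuclear through either.

Cytoplasmic RARγ beside a tidy lamin ring would thus make both treatments look selective, and suggest a shared mechanism. However, only TNF plus Smac mimetic spares the related receptor RARα. The cycloheximide mixture releases both receptors, for reasons still unknown.

Please add RARα wells for all three conditions, with the same cells, labeling method and fixation times, and use these as your comparison in place of lamin. We'll report each receptor's background-subtracted cytoplasmic fraction against the untreated variation, and you should confirm it by fractionation. Interpret each treatment separately, claiming selectivity only where RARγ shifts and RARα doesn't. Send the revised plate map and we'll book the run.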